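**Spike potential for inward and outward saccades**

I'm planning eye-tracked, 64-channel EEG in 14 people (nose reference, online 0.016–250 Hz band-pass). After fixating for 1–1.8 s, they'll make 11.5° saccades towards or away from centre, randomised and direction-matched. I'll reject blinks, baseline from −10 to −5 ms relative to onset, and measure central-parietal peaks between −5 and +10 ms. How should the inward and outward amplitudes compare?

If this gave you a misleading difference despite clean, direction-matched trials, I would look first at the baseline. The spike begins a few milliseconds before the eye moves, and the tracker detects onset slightly late, so −10 to −5 ms may include its rising edge. With the same waveform and timing in both conditions, that subtracts the same fraction from each and preserves their order. To create or reverse a difference, alignment must differ between conditions. Both sets of 11.5° saccades accelerate sharply, so I would expect a detection difference of roughly a millisecond or less. That could bias the size of the effect, but is unlikely to reverse it unless the baseline sits well up the spike. Inspecting the waveforms and repeating the measurement with a baseline around −30 to −20 ms will show whether it does.

The other candidate is the corneoretinal potential, whose projection depends on starting eye position. Your baseline removes its static offset, and the eye has barely rotated when the spike peaks. It should matter little unless your selected maxima pile up at the +10 ms edge.

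Starting position also affects the spike's source. Although positive over parietal scalp against the nose, it mainly reflects synchronous recruitment of extraocular motor units. Before an inward saccade, the agonist is lengthened and relatively quiet, leaving many units available to join the burst. Before an outward saccade, it is already more active, so the abrupt increment should be smaller. This also fits the tendency of inward saccades to be faster.

I would therefore expect a brief central-parietal positivity near onset in both conditions, modestly larger for inward than outward saccades. That difference would most naturally reflect orbital position and muscle recruitment, and would not by itself indicate different cortical planning.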